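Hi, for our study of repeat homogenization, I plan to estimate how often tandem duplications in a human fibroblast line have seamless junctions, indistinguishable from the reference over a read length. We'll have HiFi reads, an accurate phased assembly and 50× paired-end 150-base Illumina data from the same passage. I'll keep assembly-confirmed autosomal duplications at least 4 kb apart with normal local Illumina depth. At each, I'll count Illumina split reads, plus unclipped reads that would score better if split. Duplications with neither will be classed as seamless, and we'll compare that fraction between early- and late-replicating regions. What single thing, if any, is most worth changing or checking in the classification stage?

We are calling a junction seamless when two kinds of evidence are absent, so we need every distinguishable junction to produce at least one. Sampling is little concern, since 50× gives roughly 25 reads across a heterozygous junction. Using the same passage limits culture differences, assembly confirmation establishes that the duplication exists, and 4 kb spacing keeps neighbouring events from sharing read pairs.

Now we draw a duplication formed between two similar repeats. Its junction is a hybrid, switching from one repeat's variants to the other's. A read spanning diagnostic bases on both sides differs from either reference copy, yet may align end to end with just one mismatch. Looking for unclipped reads that would score better if split recovers the more divergent cases, but if splitting costs more than that mismatch, this read stays whole. We would call the junction seamless although it is distinguishable within 150 bases. Likewise, a short duplication can be absorbed as an insertion, and reads carrying inserted repeat sequence can be placed elsewhere. Normal local depth would not exclude these cases, because few reads, if any, go missing.

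Could the errors cancel in our comparison? We cannot count on it, since early- and late-replicating regions differ in repeat families and divergence. Differences in how the aligner handles those sequences could look like differences in homogenization.

The main risk is therefore an inflated seamless fraction, with a bias that may track replication timing. We should classify directly from the phased assembly, which already contains each junction. We take the 150-base windows spanning it and ask whether they all match contiguous reference sequence, allowing for the line's ordinary allelic variants. That makes seamlessness a positive sequence match, with the Illumina counts serving as corroboration.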